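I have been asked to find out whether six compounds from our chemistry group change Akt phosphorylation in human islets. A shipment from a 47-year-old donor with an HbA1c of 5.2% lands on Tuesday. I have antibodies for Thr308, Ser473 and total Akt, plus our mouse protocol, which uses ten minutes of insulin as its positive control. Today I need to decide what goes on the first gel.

Human islets that have been isolated and shipped often barely answer insulin or IGF-1, so that normal HbA1c guarantees me nothing. Part of the reason is that mTOR/S6K1 stays switched on and feeds back on IRS proteins. With the break downstream of the receptor, I can't count on our mouse protocol or on a bigger dose. I need to turn mTOR down while I stimulate, and MSDC-0160 should do that.

1. I'll rest the islets overnight at 37°C in CMRL-1066 with 10% serum and about 5 mM glucose, then pick 150 into 1 mL per condition, without starving them.
2. My arms will be vehicle, IGF-1 at 100 ng/mL, MSDC-0160, and the pair, which is my intended positive control. I'll try 10, 20 and 50 µM sensitizer.
3. After 90 minutes at 37°C, I'll wash cold and sonicate in lysis buffer with protease and phosphatase inhibitors.
4. For each site and donor, I'll divide phospho-Akt by total Akt, then by the vehicle ratio. I want the lowest dose where the pair clearly beats vehicle and IGF-1 at both sites.
5. I'll also blot phospho-S6 (Ser235/236) and total S6. If that ratio doesn't drop, I'll rethink the dose. An extra sample pretreated with LY294002 should lose the Akt increase.

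Lithium stays out because it can block the rescue. Rapamycin is tempting, but it reverses poorly and can inhibit mTORC2, which phosphorylates Ser473.

The evidence is slim and labs don't all agree, so I must see how large the effect is here. I'll add a starved sample given a brief IGF-1 pulse, and drop the sensitizer if ligand alone proves dependable.

Then I'll run the six compounds with and without IGF-1, since a sensitizer could look inert by itself. Any suspected inhibitor gets tested against the restored signal.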